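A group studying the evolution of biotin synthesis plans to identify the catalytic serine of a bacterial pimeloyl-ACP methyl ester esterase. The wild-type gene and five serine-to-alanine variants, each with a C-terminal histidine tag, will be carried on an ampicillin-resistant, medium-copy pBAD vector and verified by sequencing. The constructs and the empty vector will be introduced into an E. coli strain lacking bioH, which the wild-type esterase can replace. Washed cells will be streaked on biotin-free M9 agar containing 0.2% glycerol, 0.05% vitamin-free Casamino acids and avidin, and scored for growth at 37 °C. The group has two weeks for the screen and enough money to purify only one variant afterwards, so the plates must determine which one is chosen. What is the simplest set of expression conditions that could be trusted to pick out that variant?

The obvious choice is to induce with arabinose and pick the variant that fails to grow. That works only if growth tracks esterase activity, and E. coli needs very little biotin, on the order of hundreds to thousands of molecules per cell. Abundant enzyme could meet that demand with very few turnovers.

Replacing the nucleophilic serine should reduce activity by orders of magnitude, but the remaining binding site and oxyanion hole may still support slow hydrolysis by water. Strong induction from a medium-copy plasmid therefore risks letting all five variants grow, leaving no basis for a choice.

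Omitting arabinose raises the opposite concern, that even the wild type might fail. However, pBAD leaks, glycerol does not impose the repression that glucose does, and the small biotin requirement makes basal expression likely to suffice. Biotin carried in with the cells or medium is an unlikely source of false growth, given the washing, vitamin-free Casamino acids and avidin, and the empty vector would reveal it.

Low expression could also make a partly destabilized, noncatalytic variant appear dead. Sequencing cannot exclude this, and it matters when only one protein can be purified. Such a variant should, however, be rescued by induction more readily than one lacking the nucleophile.

The screen should therefore use the stated glycerol agar without arabinose as the deciding condition, with wild type and empty vector alongside, scored when the wild type first forms clear colonies. The one precaution is a parallel plate containing 0.02% arabinose, which can separate multiple failures or provide the comparison if basal wild-type expression proves insufficient.

The variant to purify is the one that fails uninduced and is rescued least by arabinose. Growth after induction should not disqualify it. A single clear candidate is likely, although its catalytic role will remain provisional until the purified protein is assayed.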